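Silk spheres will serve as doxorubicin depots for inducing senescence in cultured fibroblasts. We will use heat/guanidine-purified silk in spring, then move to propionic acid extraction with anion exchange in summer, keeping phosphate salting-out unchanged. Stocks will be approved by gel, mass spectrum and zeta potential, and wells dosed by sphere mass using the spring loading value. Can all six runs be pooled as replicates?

This schedule carries a calibration across a process change, with checks made only on the starting material. Molecules that pass the same identity tests may still assemble differently, probably because they retain different folds and so present different surfaces.

The summer wells could thus receive more drug than recorded, and you would mistake a dose difference for biological variation. The stock's charge would even point the wrong way. Acid-extracted silk that omits guanidine is less negative while dissolved, but can make spheres about twice as negative with roughly 1.7 times the doxorubicin, on early evidence from a single silk.

Pool only if the spheres prove equivalent. For each lot, measure sphere zeta potential in 10 mM NaCl, determine loading by supernatant depletion, and test release separately. To match size and texture, precipitate both stocks with 20% ammonium sulfate, redissolve in 6 M guanidine thiocyanate, and dialyse against 10 mM Tris, pH 7.5. Whether that also matches charge and loading is unknown, so schedule those measurements afterwards and dose from each lot's own value.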